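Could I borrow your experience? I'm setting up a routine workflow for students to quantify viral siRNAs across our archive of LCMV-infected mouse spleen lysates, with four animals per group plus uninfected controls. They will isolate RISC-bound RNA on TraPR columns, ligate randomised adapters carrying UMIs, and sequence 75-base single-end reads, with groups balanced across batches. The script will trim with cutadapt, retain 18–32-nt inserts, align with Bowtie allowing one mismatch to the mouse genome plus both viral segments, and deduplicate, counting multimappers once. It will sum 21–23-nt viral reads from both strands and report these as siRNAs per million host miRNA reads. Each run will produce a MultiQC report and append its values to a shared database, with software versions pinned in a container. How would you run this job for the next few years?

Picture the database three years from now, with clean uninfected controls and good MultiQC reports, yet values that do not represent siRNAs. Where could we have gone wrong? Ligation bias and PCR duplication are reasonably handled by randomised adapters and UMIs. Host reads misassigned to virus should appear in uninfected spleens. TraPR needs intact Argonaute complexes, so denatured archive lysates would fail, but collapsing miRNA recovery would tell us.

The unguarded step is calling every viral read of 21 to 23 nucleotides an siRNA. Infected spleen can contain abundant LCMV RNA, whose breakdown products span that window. TraPR should remove most of that free debris, so we assume that whatever survives at the right length came from Dicer. This feels safe because two independent filters agree, and it works well for host miRNAs. Yet neither filter asks how an RNA was made. Does LCMV produce something else that passes both?

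First principles cannot answer that, but a small body of experimental data on this virus suggests it does. Infected spleen is rich in a 20-nt RNA made of one non-templated 5′ G and 19 bases matching a segment terminus. It appears not to need Dicer, TraPR enriches it, and related 21-nt fragments enter our window. How much they add is uncertain, and Bowtie would obscure them by absorbing the G as a mismatch or dropping overhanging reads. We could spend years recording viral RNA ends as siRNAs.

I would keep the bench work and switch to local alignment in STAR, with at least 16 matched bases and up to three soft-clipped bases included in read length. The script should flag the extra 5′ G at all four segment termini, after we check whether the reference contains it, and report 21–23-nt counts with and without those reads. Other terminal reads stay in, because likely Dicer products cluster there. As a second precaution, unflagged counts enter the database as candidate siRNA-sized reads unless both strands peak near 22 nt.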